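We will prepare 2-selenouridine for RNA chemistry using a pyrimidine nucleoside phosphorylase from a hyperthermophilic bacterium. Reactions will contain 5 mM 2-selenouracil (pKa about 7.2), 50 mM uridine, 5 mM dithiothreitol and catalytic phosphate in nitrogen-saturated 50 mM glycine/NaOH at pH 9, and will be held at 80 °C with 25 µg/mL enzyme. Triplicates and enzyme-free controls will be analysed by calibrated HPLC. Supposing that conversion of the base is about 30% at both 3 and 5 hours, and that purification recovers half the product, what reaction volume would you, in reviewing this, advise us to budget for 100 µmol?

With a pKa near 7.2, 2-selenouracil will be mostly anionic in this buffer, even allowing for the fall in glycine's pH on heating. That helps it dissolve, but it can slow the enzyme and pull the equilibrium towards the free base. It may help explain why a tenfold excess of uridine gives only 30% conversion. However, any such penalty is already included in that figure, so it needs no further correction if the preparation uses the same conditions.

The agreement between 3 and 5 hours shows that a longer incubation is unlikely to add product. It also argues against substantial loss of selenium over that interval, consistent with the protection given by dithiothreitol and nitrogen. Calibrated HPLC and the enzyme-free controls are suitable for confirming that the consumed base appears as nucleoside.

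The base is limiting, so 30% of 5 mM gives 1.5 mM 2-selenouridine. Recovering half leaves 0.75 µmol per millilitre of reaction, and 100 µmol therefore requires about 133 mL. That volume contains roughly 0.67 mmol of 2-selenouracil, 6.7 mmol of uridine (1.6 g) and 3.3 mg of enzyme.

I would budget 150 mL, which should deliver about 110 µmol and leave a modest margin. Keep the larger vessel under nitrogen, and work it up about 3 hours after it reaches temperature.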